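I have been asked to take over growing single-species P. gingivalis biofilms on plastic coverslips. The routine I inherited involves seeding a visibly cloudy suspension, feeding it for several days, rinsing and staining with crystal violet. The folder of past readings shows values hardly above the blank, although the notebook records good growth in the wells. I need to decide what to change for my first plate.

These readings come from dye held by whatever stays on the plastic after rinsing, so thriving broth can still give a blank result. My instinct is to add cells, but with this organism a dense start can weaken or prevent the biofilm. I will therefore try less first, seeding at an A600 of 0.01, which establishes even with daily medium changes. My stock volume will be 0.01 times the final volume, divided by the stock A600. Since support for the trend is thin, I will stain coverslips seeded the old way alongside.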